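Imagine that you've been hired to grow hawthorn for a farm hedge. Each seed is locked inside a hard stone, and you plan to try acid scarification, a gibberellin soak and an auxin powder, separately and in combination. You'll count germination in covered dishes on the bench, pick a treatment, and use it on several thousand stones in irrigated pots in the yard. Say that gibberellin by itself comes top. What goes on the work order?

Before you write it, ask where those stones have to come up. Your dish stays closed and wet. Your pots are watered, they drain, and they sit in the sun. With stony seed, the order of treatments can flip between those settings, so that ingredients which seemed to do harm on the bench are part of the winning recipe outside. We don't know whether your hawthorn will do that, and several thousand pots are a good reason to find out.

So take the very batch you mean to sow and make four groups. One gets nothing, one gets gibberellin, one gets acid and then gibberellin, and one gets acid, gibberellin and finally powder. Start them together in dishes and in yard pots, about seventy stones per group in each place. Keep all other handling alike, and count until emergence has finished.

Now read the pots. Does acid plus gibberellin keep up with the complete recipe? Then lose the powder. Does gibberellin keep up by itself? Then lose the acid too. Whenever bench and yard disagree, put the yard's answer on the work order.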